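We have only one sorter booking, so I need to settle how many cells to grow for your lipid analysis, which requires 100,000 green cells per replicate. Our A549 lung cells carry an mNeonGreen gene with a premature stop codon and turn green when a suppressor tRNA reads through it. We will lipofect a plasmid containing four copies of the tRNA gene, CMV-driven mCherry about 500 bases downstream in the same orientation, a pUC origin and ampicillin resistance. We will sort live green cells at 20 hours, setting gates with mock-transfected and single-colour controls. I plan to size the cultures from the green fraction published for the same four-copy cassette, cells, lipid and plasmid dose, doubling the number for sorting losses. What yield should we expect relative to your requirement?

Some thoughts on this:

Doubling gives you 200,000 green cells on paper, but harvesting and sorting can easily lose half. You would then reach 100,000 only if your plasmid performs as well as the published one. The cassette, cells, lipid and dose match, but you haven't said that the published plasmid also carried CMV-mCherry, so I would not assume it did.

Extra length has a modest cost. Adding roughly 1.5 kb to, say, a 3 kb plasmid means a third fewer copies at the same DNA mass. Red fluorescence itself matters little, since mCherry separates well from mNeonGreen and your single-colour controls cover spillover.

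The neighbouring promoter concerns me more. tRNA genes are transcribed by RNA polymerase III, whose factors must bind within and just upstream of each gene, and strong polymerase II activity nearby can interfere. CMV points away from the cassette, which helps, but its enhancer is only about 500 bases away, and on a circular plasmid any polymerase escaping termination can come round into the tRNA genes. Because suppressor tRNA competes with release factor at the stop codon, less tRNA means less full-length mNeonGreen. Cells could therefore be brightly red yet fall below your green gate.

Sorting at 20 hours would magnify that weakness, since the plasmid must reach the nucleus and tRNA must build up before green protein can accumulate. If these effects merely halved the green fraction, you would collect about 50,000 cells, and your gating controls would give no advance warning.

I would expect you to be at real risk of falling below 100,000 per replicate, possibly severalfold. I think a shortfall is more likely than not, though its size is uncertain. Before the booking, transfect a few wells with this exact plasmid and count live green cells at 20 hours on an analyser or microscope. Size the cultures from that count, keeping your doubling for sorting losses.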